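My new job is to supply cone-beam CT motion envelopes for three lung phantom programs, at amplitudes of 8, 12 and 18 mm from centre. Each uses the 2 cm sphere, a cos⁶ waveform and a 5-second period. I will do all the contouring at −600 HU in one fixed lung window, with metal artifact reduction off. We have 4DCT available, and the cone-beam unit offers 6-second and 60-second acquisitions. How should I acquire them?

People usually worry about variation between observers, but there will be one observer using one threshold and window. I should think instead about asking a scan to show the full extent of a movement that is mostly spent at one end. Reconstruction needs evidence from many directions. A location seen occupied from just a handful leaves a dim streak, and an outline drawn afterwards excludes it.

My sphere dwells at exhale, so any error will be towards an envelope that is too small. The swept volumes are about 9, 12 and 15.5 cc. If I chose the fast mode throughout, I could end up reporting that the largest movement needs less room than the smallest.

Where this happens is something I have to know about the system, and it happens sharply. The 6-second contour reproduces the 4DCT maximum intensity projection (MIP) up to 10 mm, but from 15 mm it holds at about 1.2 times the sphere's 4.2 cc, or at most 40% of the MIP. So I'll use the fast mode at 8 mm and the 60-second mode at 18 mm. I can't interpolate across the transition to 12 mm, so I'll measure that one both ways. I'll take a MIP for each program, and deliver the slow contours once they agree with it within 1 cc.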